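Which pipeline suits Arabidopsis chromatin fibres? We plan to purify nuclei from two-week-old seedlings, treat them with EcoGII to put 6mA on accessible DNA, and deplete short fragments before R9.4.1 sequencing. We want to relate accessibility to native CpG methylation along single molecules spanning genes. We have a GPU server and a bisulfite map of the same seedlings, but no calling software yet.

Best answer. You are adding a second modification to molecules whose first you still need to read. A tool able to detect either one can stumble where their signals overlap, probably because the combination looks unlike anything it has learned.

Megalodon's all-context model will appeal because it reports both, but it loses much of its CpG accuracy on adenine-methylated DNA. In your experiment, I'd suspect errors concentrated in accessible stretches. Their direction is unknown, and they could distort the very relationship you want.

Start with Nanopolish or nanoHiMe for CpGs. These hidden Markov model callers hold up beside 6mA, and Nanopolish does so without modelling it. Discard calls with log-likelihood ratios between −1.5 and 1.5. Their performance with EcoGII and plant non-CpG methylation needs checking, so compare correlations and mean signed differences against your bisulfite map, separately for strongly and weakly labelled regions. Both should agree well before you proceed. Then call 6mA on its own, in windows of roughly 50 bp, and merge it with the CpG calls by read and position.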